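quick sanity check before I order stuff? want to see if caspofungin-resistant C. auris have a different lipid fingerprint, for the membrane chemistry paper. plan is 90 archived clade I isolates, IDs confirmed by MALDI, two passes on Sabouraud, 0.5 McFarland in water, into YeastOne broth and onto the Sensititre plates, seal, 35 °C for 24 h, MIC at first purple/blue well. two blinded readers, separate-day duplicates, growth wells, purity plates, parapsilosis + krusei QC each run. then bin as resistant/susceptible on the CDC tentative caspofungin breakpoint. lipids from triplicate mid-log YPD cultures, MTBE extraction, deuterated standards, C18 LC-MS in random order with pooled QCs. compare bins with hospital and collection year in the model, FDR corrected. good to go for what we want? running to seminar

Everything downstream depends on the bins, so I am first asking how many truly resistant isolates you are likely to have. Unless the archive was enriched for treatment failures, echinocandin resistance probably runs at a few percent, or roughly two to five of your 90. If the assay miscalls even a tenth of the susceptible isolates, that adds about nine false members and they outnumber the real ones.

That is plausible with caspofungin in C. auris. Susceptible isolates can keep growing at high concentrations through a cell wall stress response, and YeastOne's dye reports that residual metabolism as pink. Reading the first purple or blue well helps when there is a clean inhibited window, but trailing can blur that window. Caspofungin readings on these plates can also sit near the tentative 2 mg/L breakpoint, where one ordinary twofold shift changes the bin. Duplicates and blinded readers may simply reproduce the error, and your QC species do not test this behaviour in C. auris. You could then dilute a real lipid difference or attribute a tolerance signature to resistance.

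The other risks bother me less. The standard dilution into YeastOne broth gives a few thousand cells per millilitre, and 24 hours is the normal reading time. Drug-free, mid-log YPD cultures suit a question about baseline lipids and avoid nutrient exhaustion. Internal standards, random order and pooled QCs handle analytical drift. Restricting to clade I and modelling hospital and year reduces confounding by lineage, though it cannot repair incorrect labels.

I would make one change before you order the lipidomics supplies. Sequence the FKS1 hotspots in all 90 and define resistance by known resistance mutations, supported by the micafungin and anidulafungin readings already on your plates, leaving isolates with only a high caspofungin reading out of the resistant bin. That will also reveal whether you have enough resistant isolates to compare. I am fairly confident that caspofungin alone risks misleading bins, though I cannot say how many isolates it would misplace.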